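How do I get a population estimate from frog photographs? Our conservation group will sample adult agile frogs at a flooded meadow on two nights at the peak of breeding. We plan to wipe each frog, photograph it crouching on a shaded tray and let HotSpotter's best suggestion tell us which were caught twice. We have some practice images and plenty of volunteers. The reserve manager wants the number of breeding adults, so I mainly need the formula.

Use Chapman's estimate, N = (M + 1)(C + 1)/(R + 1) − 1, where M and C are the numbers caught each night and R is the number caught on both. It assumes a closed population, similar catchability and correct recognition. Missing a fifth of recaptures inflates N by about a quarter.

Your pictures put R at risk. Crouching conceals leg markings, and skin relief throws misleading shadows even on a wiped, shaded frog. Photograph the animals submerged, to suppress shadows and shine, and held, so their legs always lie alike.

Rinse each frog separately, then transfer it to a plain basin with enough clean, amphibian-safe water to cover it. Renew dirty or bubbly water. A volunteer holds it briefly under by the ankles, back uppermost, and gently draws the legs behind it, stopping short of straight. They must avoid twisting the legs or covering the shin markings. Block direct light with an umbrella and photograph the whole frog square on, through still water, without flash. Wait for daylight if necessary.

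Pick the best shot and apply the most revealing of a few saved exposure curves, since skin tone varies. Give all images one orientation and select the full body and legs, even if fingertips come too.

Before counting R, search a realistically large catalogue using confirmed recaptures, each with one true partner. For k = 1, 10 and 20, the false rejection rate is the number of partners ranked worse than k divided by the pairs searched. Use it to decide how many candidates volunteers inspect, and examine misses for matches on shadow or background. Slip in some frogs with no partner too, because false acceptances push N down.

Do this check under your own conditions. The approach has only limited indoor, within-season support, and comparing years would need fresh validation.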